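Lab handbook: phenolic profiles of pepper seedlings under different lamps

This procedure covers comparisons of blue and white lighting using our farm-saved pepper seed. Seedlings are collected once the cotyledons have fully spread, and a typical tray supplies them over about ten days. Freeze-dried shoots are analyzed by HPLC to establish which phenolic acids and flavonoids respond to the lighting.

Treat early and late seedlings from each tray as separate samples.

1. Define two collection windows beforehand and pick daily into them, because matching appearance does not ensure matching chemistry.
2. Dry, weigh and extract each cohort separately, because their differences may exceed the lighting effect and distort a combined sample.
3. Fit lighting, cohort and their interaction, since the cohorts may respond differently. Make tray a random effect, since they share it.
4. Combine cohorts only if a pilot shows similar profiles and responses. This precaution rests on limited melon evidence and needs checking in pepper.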